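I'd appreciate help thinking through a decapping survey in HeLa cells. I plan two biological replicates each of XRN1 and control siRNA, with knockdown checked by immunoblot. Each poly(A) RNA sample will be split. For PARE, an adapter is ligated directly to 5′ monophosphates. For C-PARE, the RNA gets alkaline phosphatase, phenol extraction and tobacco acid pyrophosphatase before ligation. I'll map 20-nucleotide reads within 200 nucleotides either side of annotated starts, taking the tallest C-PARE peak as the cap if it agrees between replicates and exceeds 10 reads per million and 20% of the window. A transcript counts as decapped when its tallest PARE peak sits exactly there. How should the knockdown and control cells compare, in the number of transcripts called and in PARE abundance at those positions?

Let's start with the ends each library sees. Decapping by DCP2 leaves a 5′ monophosphate on the first transcribed nucleotide, which PARE can capture and XRN1 normally attacks quickly. In C-PARE, phosphatase disables existing monophosphates, phenol removes the enzyme, and pyrophosphatase exposes a fresh monophosphate under each cap. The two libraries should therefore mark the same nucleotide.

Could our tallest C-PARE peak be something other than a cap? An internal fragment would have to escape the phosphatase and then outnumber the capped ends in both replicates. Capped messages generally far outnumber their decay intermediates, so that should be rare, even after knockdown. Ligation bias could favour one of several real starts, but that is still a capped position, and PARE shares the same sequence preference. Broad promoters will cost us some calls through the 20% threshold and exact-match rule, which limits coverage without reversing the comparison.

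We also lose fully deadenylated molecules during poly(A) selection, and much decapping follows tail shortening. To erase the effect, though, almost every decapped molecule would have to be missed. Some retain enough tail, including those decapped independently of deadenylation, and they are XRN1 substrates too.

Finally, knockdown stabilises internal cleavage products, which compete for reads. That can compress the gain in reads per million, but intact decapped ends should still gain on partly digested molecules and background breakage.

So we expect more transcripts called decapped after XRN1 knockdown, and higher PARE abundance at their cap positions, while the C-PARE positions stay largely unchanged. Controls should give a smaller, mostly overlapping set with weaker cap peaks. The size of the difference will depend on the depth of knockdown. We should compare both conditions against one shared list of caps, and read the increase as longer survival of decapped, polyadenylated RNA rather than faster decapping.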